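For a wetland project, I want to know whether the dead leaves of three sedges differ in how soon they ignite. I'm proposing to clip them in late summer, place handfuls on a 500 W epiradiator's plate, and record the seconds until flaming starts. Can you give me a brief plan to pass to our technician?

Have your technician prepare a 2-mm wire mesh, 1 cm over the plate and at 370–400 °C when empty. Grass leaves flame the instant they meet a 500 W plate, hiding species differences, whereas South African grasses on that mesh take around one to four seconds. Sedges may behave similarly, but that needs checking. Film about five 0.2 g samples each of the driest and wettest leaves at both levels. Retain the plate only for repeatable delays well beyond placement time. If the sedges light on contact, work on the mesh.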